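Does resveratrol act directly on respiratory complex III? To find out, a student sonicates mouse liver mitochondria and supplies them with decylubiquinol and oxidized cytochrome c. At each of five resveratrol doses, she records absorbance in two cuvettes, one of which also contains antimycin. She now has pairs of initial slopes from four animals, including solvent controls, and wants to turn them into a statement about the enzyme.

Begin with what each cuvette contains. Let E be the enzyme's rate, N the side reaction while the enzyme works, and N′ the side reaction while it is blocked. The total is T = E + N, and the antimycin rate is B = N′. Therefore:

S = T − B = E + (N − N′).

S equals E only if N = N′. A redox-active compound such as resveratrol can compete for the enzyme's substrates, so blocking the enzyme may make N′ exceed N. Matching the dose in both cuvettes does not prevent this.

Taking changes from each animal's solvent control gives:

ΔS = ΔT − ΔB.

Thus S can fall with no fall in T. The student should plot all three against dose in identical absolute units and calculate confidence intervals for the changes across animals.

Negative ΔT with ΔB near zero supports inhibition. Positive ΔB with ΔT tightly bounded around zero suggests interference. If T drops while B climbs, both may contribute.

A rising B calls for mitochondria-free tests with each substrate separately and together. Because N can also mask a fall in E, conclusions about catalysis need an independent measurement, such as oxygen uptake.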